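Cut out a proven binding site, a biochemist would think, and binding must fall. Yet talin, which normally folds shut, can pull down more of a partner after losing one. Possibly the cut lets it open and offer other sites.

Today's other reading was immunology. Infected mice can survive worse without one T cell subset than without both, for unknown reasons. Losing both looks harmless by survival, although recovery drags. The shared pattern is that taking more away can improve the readout.

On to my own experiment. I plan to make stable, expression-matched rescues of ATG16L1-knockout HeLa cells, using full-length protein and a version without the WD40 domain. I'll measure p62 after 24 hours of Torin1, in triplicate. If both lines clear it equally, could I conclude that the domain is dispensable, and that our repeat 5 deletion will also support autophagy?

I'd be inferring a small removal from a large one, which fails whenever the extra retained material inhibits. My six remaining repeats could restrain the protein, as talin's closed form seems to, so I'd overrate the repeat mutant. And late p62 resembles mouse survival in that it could hide slowness.

Neither conclusion would follow. Deleting one repeat can leave almost no canonical LC3 lipidation, and can prevent FIP200 binding at a site that's still there, perhaps through misfolding. Whole-domain deletion, though gentler, can delay p62 loss from about three hours to 24 and suppress basal turnover.

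Labs disagree, so I'll test both mutants alongside knockout and full-length cells. I'll blot p62 and LC3-II at 0, 1, 3, 6, 12 and 24 hours, with and without bafilomycin, and compare untreated lines directly in an azidohomoalanine pulse-chase.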